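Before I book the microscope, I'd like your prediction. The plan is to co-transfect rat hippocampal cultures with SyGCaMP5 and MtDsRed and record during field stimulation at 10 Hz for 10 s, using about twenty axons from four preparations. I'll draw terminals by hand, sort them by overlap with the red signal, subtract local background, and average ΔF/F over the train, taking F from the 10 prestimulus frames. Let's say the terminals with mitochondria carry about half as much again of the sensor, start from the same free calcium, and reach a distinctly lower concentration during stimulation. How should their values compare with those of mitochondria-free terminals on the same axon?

The thing to check is whether ΔF/F transfers to your terminals. It grew up with dyes in fairly large, evenly filled cells, and it assumes that fluorescence scales with indicator amount, that resting calcium is comparable, and that baseline light comes from responsive indicator.

Your unequal sensor loading might seem to penalise the mitochondrial terminals, since you divide by a larger F. But half as much again of the sensor multiplies both F and ΔF by 1.5, which cancels. Brightness would mislead if it reflected higher resting calcium, and you have specified that it doesn't. Extra sensor can buffer calcium, but that mainly slows the rise and matters little to the plateau of a ten-second train. It bears on why calcium is lower, rather than on whether you will detect it.

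The assumption about baseline light is less automatic in a tiny bouton with a dim resting sensor. DsRed has some green emission, which local background subtraction would miss because it sits inside the terminal. To lower ΔF/F by a third, it would have to equal half the sensor's resting signal. With suitable filters and a sensor concentrated on vesicles, I would expect much less, and a MtDsRed-only coverslip would show you quickly.

I expect the terminals with mitochondria to give distinctly lower ΔF/F than mitochondria-free terminals on the same axon, reflecting their lower calcium, even though they look brighter at rest. The percentage difference won't translate directly into concentration because GCaMP5 is nonlinear, but the comparison is sound. Go ahead and book the microscope.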